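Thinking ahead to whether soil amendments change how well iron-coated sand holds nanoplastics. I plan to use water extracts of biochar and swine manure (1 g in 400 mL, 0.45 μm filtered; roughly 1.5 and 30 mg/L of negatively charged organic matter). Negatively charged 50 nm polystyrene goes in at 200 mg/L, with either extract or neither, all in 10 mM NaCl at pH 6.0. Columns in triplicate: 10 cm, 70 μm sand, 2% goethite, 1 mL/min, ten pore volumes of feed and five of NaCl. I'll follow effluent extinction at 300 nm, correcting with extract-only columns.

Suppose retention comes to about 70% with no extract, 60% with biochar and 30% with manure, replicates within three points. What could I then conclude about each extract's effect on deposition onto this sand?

My subtraction assumes that organic matter leaves a column in the same way with or without plastic, so I need to see how badly that could fail. Deposited particles might occupy goethite sites or carry organic matter through, and I would count the extra absorbance as plastic. Roughly, the particles should give an extinction of 0.4 per centimetre at 300 nm, the manure extract a few tenths, and the biochar extract a few hundredths. The manure background is therefore substantial.

To fake the 40-point manure effect, though, about 0.16 of extra absorbance would have to emerge throughout the feed, which is something like half the extract's entire signal. The 10-point biochar effect would need about all of that extract's signal. Each millilitre of pore water contacts roughly 80 mg of goethite, offering a few square metres, while the plastic delivered to it would cover only about 0.06 square metres. Competition on that scale, plus limited carriage on like-charged particles, could shift the numbers but is unlikely to create either effect.

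I also wonder whether extinction per milligram stays constant, since aggregates scatter more than single particles. At 10 mM NaCl, negatively charged polystyrene should stay dispersed, and these dilute extracts probably supply too little calcium to change that. I would still calibrate in each extract and compare feed and effluent particle sizes.

I could conclude that both extracts reduce deposition under these conditions, biochar modestly, by about 10 points, and manure strongly, by about 40, with the exact manure figure more dependent on the correction. The likeliest explanation is that adsorbed organic matter masks positive goethite sites and adds electrostatic and steric repulsion, perhaps helped by phosphate. This ranks the extracts as prepared. With a twentyfold concentration difference, it would not show that manure organic matter is more potent per milligram.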